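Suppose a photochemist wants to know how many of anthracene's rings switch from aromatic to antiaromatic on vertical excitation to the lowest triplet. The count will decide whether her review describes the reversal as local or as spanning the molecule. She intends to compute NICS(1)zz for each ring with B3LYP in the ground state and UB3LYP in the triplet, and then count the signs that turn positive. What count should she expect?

She should expect three from UB3LYP, but only one holds across methods.

1. NICS(1)zz is −σzz, the negative of the out-of-plane shielding 1 Å above a ring's center. That shielding comes from an approximate electronic structure, so each value belongs partly to the method.
2. Write the UB3LYP value as U = C + d, where C is the full π-space CASSCF value. For vertical triplet naphthalene and anthracene, d is about 10–30 ppm, even with negligible spin contamination.
3. At anthracene's central ring, U is about +45 ppm or more, so C remains clearly positive.
4. At the outer rings, U is comparable to d, so C is near zero. UHF makes these rings weakly aromatic. The count therefore drops from three to one.
5. Since d is only a difference, it cannot show which method errs. It also varies by ring, which rules out a fixed correction.

It follows that she needs a second method. She should run UHF at the same geometry and basis, report both values and count only rings that are clearly positive in both. Opposite signs or a near-zero value make a label method-dependent, with CASSCF added as a third opinion if affordable. Her review should state one firm reversal and two method-dependent rings.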